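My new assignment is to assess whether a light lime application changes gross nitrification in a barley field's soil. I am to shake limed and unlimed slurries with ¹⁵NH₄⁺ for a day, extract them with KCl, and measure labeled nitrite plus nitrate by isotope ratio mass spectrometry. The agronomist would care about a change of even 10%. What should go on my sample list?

I could divide labeled product by time and the starting enrichment, but soil keeps mineralizing organic nitrogen into unlabeled ammonium. If lime changes that supply, the more diluted treatment will read lower, and consistent replicates won't reveal it.

I also remember that in a lake, at least, a small pH drop reduces rates calculated that way by 10–15% without reducing those from ¹⁵NO₂⁻ dilution. Why is still an open question, and whether soil does likewise is something I must check.

So I need ammonium concentration and ¹⁵N fraction from both treatments, just after mixing and at harvest. I can recover the ammonium from the same extracts by diffusion onto acid traps. Then I will try rate = gain in product excess ¹⁵N per gram ÷ (time × mean ammonium excess fraction), approximating the mean by averaging the endpoints.

If that erases the difference, I will claim no lime effect. If it holds, I will repeat with fresh soil. Both sets of ammonium samples are going on the list.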